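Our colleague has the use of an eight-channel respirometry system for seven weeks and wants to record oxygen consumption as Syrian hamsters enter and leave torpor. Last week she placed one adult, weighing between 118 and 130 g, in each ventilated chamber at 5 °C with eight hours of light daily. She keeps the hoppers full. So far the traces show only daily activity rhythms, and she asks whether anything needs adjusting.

Cut the food once the animals have completed three weeks in the cold. Clear their hoards, then give 10 g on day 21, 5 g on day 22 and 3 g daily afterwards, with water throughout. Shortage triggers hibernation in this species, so torpor should appear around day 31. With full hoppers it takes about three months, outlasting the booking. Keep starting weights at 115–135 g and leave the acclimation intact, since sustained cycling appears to need it. Failed arousal can kill, so obtain specific approval, check breathing daily and agree on rescue limits.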